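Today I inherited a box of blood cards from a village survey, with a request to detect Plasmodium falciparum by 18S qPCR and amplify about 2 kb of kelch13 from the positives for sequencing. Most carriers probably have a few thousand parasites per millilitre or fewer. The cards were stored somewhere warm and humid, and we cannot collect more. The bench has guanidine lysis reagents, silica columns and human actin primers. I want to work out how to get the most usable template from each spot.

My instinct is to soak old cards for as long as possible, but I must cap the lysis at two hours. In guanidine thiocyanate at 65 °C, an overnight incubation can push scarce parasite DNA below detection, even for a short amplicon. Human DNA meanwhile comes out better, so optimising on actin would steer me towards the wrong protocol. Nobody knows the mechanism or exactly when the loss starts.

1. I will prepare buffer containing 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, adjusted to pH 6.0–6.5. The alcohol needs careful measuring, because too little can sharply reduce parasite recovery with barely any change in actin. Guanidine hydrochloride is no substitute.
2. I will add a blank and a low-density positive spot to each set of cards.
3. I will shake screening spots at 65 °C for one hour. Spots for kelch13 get two hours, which helps the long product although it adds nothing for 18S.
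4. I will bind, wash and elute as soon as the timer rings. If the afternoon is too short, the cards stay dry until tomorrow.
5. I will read the parasite control first. If it has failed, I cannot trust the negatives, however strong their actin is.

This approach has only been supported by one laboratory's work with cultured parasites, so I will rehearse on expendable weak positives and record my own reference Ct values. Any adjustment gets at least three low-density spots and duplicate reactions alongside the short incubation. Assuming efficient PCR, I can estimate relative recovery as 2^(reference Ct − new Ct) for 18S, so two cycles later means about a quarter as much. I will then confirm it with kelch13 itself, since a short product may not predict a long one. The faintest infections may still fail to amplify.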